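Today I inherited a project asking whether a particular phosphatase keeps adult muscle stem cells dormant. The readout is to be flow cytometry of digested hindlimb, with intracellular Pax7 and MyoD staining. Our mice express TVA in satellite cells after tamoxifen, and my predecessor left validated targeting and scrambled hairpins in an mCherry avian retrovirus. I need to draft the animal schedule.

Cytometry needs events, so it is tempting to injure the legs and give RCAS more dividing targets. That would start activation within minutes and erase my resting baseline. Concentrated virus given repeatedly through the circulation can reach a scorable number of cells without damage.

The schedule is therefore tamoxifen, a three-day gap, three consecutive daily tail-vein injections, and harvest three weeks later. Digestion also stirs these cells, so I will process quickly and fix one muscle intact from each mouse.

I will gate on mCherry+ single cells, expecting Pax7 in over 95% and MyoD in under 5% with the scrambled hairpin. High control MyoD would make me suspect damage or handling. A rise confined to the knockdown suggests lost quiescence, but only within that gate. Fused cells escape the cytometer, so I also need red fibers per red single cell from the fixed muscle, with a 72-hour group confirming that fibers start unlabeled.

Other groups have had mixed results with this delivery. A pilot will tell me the labeled share of Pax7+ events, the background without TVA, and whether EdU given during dosing is enriched in red cells.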